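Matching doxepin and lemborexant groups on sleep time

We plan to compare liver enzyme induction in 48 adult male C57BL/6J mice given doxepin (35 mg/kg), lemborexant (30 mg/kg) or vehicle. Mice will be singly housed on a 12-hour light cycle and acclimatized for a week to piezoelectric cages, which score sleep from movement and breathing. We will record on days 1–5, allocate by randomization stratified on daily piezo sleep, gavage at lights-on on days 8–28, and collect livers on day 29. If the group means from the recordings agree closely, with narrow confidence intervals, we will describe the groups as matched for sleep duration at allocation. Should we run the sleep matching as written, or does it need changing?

Piezo cages infer sleep from stillness and regular breathing, so they can mistake quiet wakefulness for sleep. That would matter if we were equating sleep under doxepin with sleep under lemborexant, because the drugs could alter movement and breathing differently and produce different scoring errors. But our recordings finish on day 5 and dosing starts on day 8. When we measure them, all 48 animals are untreated males of one strain in the same housing, and neither drug can have touched the score.

The groups could still share an error, with the system overestimating everyone's sleep, and close agreement would never reveal it. Following that through, a common offset changes the absolute minutes but leaves the differences between groups intact. Errors peculiar to one mouse or sensor are distributed by randomization. EEG would give better absolute values, but would add surgery, anaesthesia and inflammation to a liver enzyme experiment for no useful gain in balance.

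Settling into single housing might disturb sleep, although we have allowed a week for that and every group has the same history. Five complete days then average out much of the daily variation. Stratifying makes similar means largely a product of the design, which is exactly its purpose, and sixteen mice per group gives us ample room to do it.

That leaves the reach of the claim. Sleep may well diverge during treatment, and baseline matching could not show that liver effects were independent of that divergence. Our wording, though, is limited to sleep duration at allocation, and it rests on close means with narrow intervals, which is the right evidence for similarity.

We should run the sleep matching as written. I am confident that, if the recordings agree as specified, we can describe the groups as matched for sleep duration at allocation.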